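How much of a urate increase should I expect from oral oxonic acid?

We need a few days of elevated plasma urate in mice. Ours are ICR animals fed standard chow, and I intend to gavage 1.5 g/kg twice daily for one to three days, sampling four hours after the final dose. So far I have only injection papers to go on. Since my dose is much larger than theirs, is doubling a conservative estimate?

Best answer: No. For those exact conditions, plan on a treated-to-saline ratio near one. Uricase inhibition appears incomplete despite the large dose, although a small or earlier rise remains possible. Borrow effect sizes only when species, strain, route, dose, duration, purine intake and sampling time all match.

To get an increase, you could give 1.5 g/kg inosine with every dose. Expect a modest 120 µM or so, which is low-normal for a person. You could also try potassium oxonate alone, at 250 mg/kg orally once daily for seven days. That can raise serum urate in male Kunming mice fasted before sampling, but kidney injury accompanies it, and the fold rise and best sampling time are unclear. Too many conditions differ to credit strain alone.

Each expectation rests on one laboratory, and results elsewhere are mixed, so check yours first. Pilot saline against inhibitor at approximately one, two, four and eight hours after dosing. If you use inosine, add inosine-only and combination groups, and judge the combination against inhibitor alone. Build the main experiment around the rise you actually observe.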